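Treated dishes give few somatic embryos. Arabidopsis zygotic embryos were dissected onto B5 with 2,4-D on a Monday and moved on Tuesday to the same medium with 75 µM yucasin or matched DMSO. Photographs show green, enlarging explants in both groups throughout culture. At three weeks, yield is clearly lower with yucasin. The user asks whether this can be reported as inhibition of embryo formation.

Low counts arise either when living explants make fewer embryos or when explants die. Death is a particular concern when freshly dissected tissue goes directly onto yucasin. Here, exposure began a day after dissection, and the photographs confirm continued growth, so that explanation does not apply.

Compare yield with the solvent control as usual, and report that yucasin reduced embryo formation. Include the treatment dates and survival record. The schedule needs no change, and there is no reason to repeat the culture on account of viability.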